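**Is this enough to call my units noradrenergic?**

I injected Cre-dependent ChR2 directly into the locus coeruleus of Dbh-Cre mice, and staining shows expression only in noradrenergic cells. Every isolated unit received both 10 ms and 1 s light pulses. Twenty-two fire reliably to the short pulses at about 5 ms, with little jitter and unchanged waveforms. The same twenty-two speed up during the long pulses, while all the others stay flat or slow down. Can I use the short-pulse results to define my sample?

**Best answer:** Yes, your usual criteria work for these recordings.

They cause trouble when weakly expressing noradrenergic cells, especially after retrograde labelling, charge too slowly to fire during a brief flash. Such cells reveal themselves by failing the short-pulse test while accelerating under sustained light. With selective expression they generally deserve a tag, because excitation through neighbours appears unlikely. Not every lab finds the same, so check that assumption if you ever depend on it.

You tested every unit at both durations and got identical lists. There are therefore no slow responders for your timing rule to lose, which fits the strong expression expected from a local injection.

Go ahead and tag the twenty-two on latency, jitter, reliability and waveform match. Report your cutoffs and the distributions, and mention that 1 s pulses recruited no additional units. Label the flat and inhibited units untagged wherever nearby responses show that light reached them. Avoid calling them non-noradrenergic, since the virus may have missed some cells.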